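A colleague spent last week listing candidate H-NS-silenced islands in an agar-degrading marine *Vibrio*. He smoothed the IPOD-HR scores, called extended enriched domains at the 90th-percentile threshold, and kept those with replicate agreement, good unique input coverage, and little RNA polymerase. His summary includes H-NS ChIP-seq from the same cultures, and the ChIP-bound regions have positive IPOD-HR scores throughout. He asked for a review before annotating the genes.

The ChIP-bound regions score positive in the same cultures, and that settles the choice of caller. A *Vibrio* dataset would ordinarily prompt a search for negative domains, because AT-rich H-NS regions in *V. cholerae* are often depleted from the interphase and escape enrichment calling. However, the sign has to be established for each organism and protocol, and he has established it directly. His H-NS targets are enriched, so an inverted pass is unnecessary for this list.

His filters are also appropriate. Low polymerase occupancy supports silence, while replication and unique coverage guard against noise and mapping errors.

He should proceed with the calls he has. During annotation, he should compare them with the rest of the genome for AT content, mobile elements, and ChIP overlap, using shuffled domains of the same lengths and no prior composition filter. Quiet domains with ChIP support can be reported as H-NS-bound, while the others may belong to different proteins. Showing that H-NS causes the silence would take a deletion, with transcription assessed island by island.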